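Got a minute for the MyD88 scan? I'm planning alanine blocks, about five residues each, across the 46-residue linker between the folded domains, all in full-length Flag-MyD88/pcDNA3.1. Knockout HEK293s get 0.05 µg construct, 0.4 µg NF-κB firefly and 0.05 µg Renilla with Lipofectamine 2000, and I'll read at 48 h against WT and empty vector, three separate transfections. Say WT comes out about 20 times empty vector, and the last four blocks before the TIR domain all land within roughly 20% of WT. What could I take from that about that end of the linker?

Overexpressed MyD88 assembles and activates NF-κB without receptor stimulation, by recruiting IRAKs through its death domain and the adjoining region. In knockout cells there is no endogenous copy to cover for a defective construct, so the signal above empty vector comes from the protein you supply. An alanine block removes the native side chains while keeping the chain length, which tests whether those particular side chains are needed.

With WT at 20 times empty vector, your four mutants would be at roughly 16 to 24 times. That leaves plenty of room to have seen a serious defect, and differences of 20% are about what you'd expect between transient transfections.

The usual worry in a scan is that a substitution lowers protein levels and gets mistaken for a signalling defect. That needs a loss of signal to explain, and these four have none to speak of. Each evidently makes enough working protein to drive the reporter, and if one were less abundant, reaching WT output would hardly suggest it lacked an essential residue. A Flag blot matters for interpreting any block that loses activity, but your conclusion about these four doesn't depend on it.

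So you could say that the roughly 20 residues before the TIR domain contain no side chain, among those you changed, that is essential for NF-κB activation by expressed MyD88 in this assay. That end of the linker tolerates replacement five residues at a time, which fits with it serving mainly as a connector. The claim is about sequence, since all the constructs keep the same spacing. I'd report each block as a percentage of WT with the three transfections shown, and look to the blocks nearer the death domain for any essential linker residues.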